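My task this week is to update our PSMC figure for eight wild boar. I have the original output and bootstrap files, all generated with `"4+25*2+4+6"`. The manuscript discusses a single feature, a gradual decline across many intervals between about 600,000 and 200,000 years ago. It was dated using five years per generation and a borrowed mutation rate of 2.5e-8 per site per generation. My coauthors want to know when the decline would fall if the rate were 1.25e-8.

Do I need any new fits? I would if we were interpreting the youngest part of the curves. There, one interval can be falsely inflated, and splitting the first interval may either remove or introduce the spike, so each genome needs its own comparison of patterns. But our decline ends about 40,000 generations ago and stretches over many intervals. It is far from the first interval and is no isolated spike. The existing runs will do, and this is ordinary rescaling.

First, I will take the final iteration from each output file and read off theta, the scaled times t and the relative sizes lambda.

Second, I will calculate the reference size as N0 = theta / (4 × mu × s), where mu is the new mutation rate and s is the bin size used to prepare the input, normally 100 bases.

Third, I will convert each time to years as 2 × N0 × t × g, with g equal to five, and each size to N0 × lambda. Running `psmc_plot.pl` with `-u 1.25e-8 -g 5` does this conversion for me.

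Fourth, I will check the arithmetic. Halving the rate doubles every date and every effective size, so the decline should now run from about 1.2 million to 400,000 years ago. Its shape on logarithmic axes must stay the same. Anything else means I have made a plotting mistake.

Fifth, I will rescale the bootstrap replicates identically and redraw all eight animals, moving the axis limits so the whole decline remains visible. Those replicates reflect sampling along the genome and do not include uncertainty in the mutation rate.

Finally, I will put the pattern, generation time and both rates in the legend, and send my coauthors both date ranges. Any link they draw to past climate will depend on which rate they can justify.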